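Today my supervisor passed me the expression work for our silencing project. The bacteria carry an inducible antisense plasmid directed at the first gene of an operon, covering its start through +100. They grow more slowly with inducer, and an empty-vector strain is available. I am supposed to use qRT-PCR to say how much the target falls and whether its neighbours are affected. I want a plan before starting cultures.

Each Ct will arise from cDNA molecules carrying both primer sites, so it describes just one short stretch of RNA. If pairing leads to a cut and the downstream piece survives, downstream primers will tell me little has changed. If both primers sit in the paired region, the antisense and its plasmid will contribute signal. Either way I could overlook real silencing.

My key decision is therefore to straddle the end of that region. I'll put the forward primer between +10 and +30 and the reverse between +160 and +200. The template must be unbroken across most of the paired site, and the antisense offers only one primer site.

I can't assume the downstream piece survives here. The evidence is slight, other labs' experience varies, and my organism may clear the entire message. I'll find out with an amplicon at +250 to +370 and another in each later gene. To follow the antisense, I'll pair an insert primer with one in the transcribed vector sequence.

I'll collect early and late samples in case silencing wanes, digest the DNA with DNase, and make one random-primed cDNA per sample. Every amplicon gets its own fraction remaining, 2^(−ΔΔCt), where ΔΔCt is (target Ct − reference Ct) with inducer minus the same difference without it. I won't average across positions.

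I need three controls for the straddling pair. Plasmid without chromosomal contamination should be essentially negative. The empty-vector signal should ignore inducer. An equal blend of induced and uninduced RNA, mixed before reverse transcription, should read halfway between them in linear units. A lower reading would suggest antisense interference is inflating the drop.

If the straddling product alone declines, I'll call the RNA effect local. If the neighbours decline, they could help explain the slow growth. If everything holds steady despite antisense expression, I'll assay protein or activity for blocked translation.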